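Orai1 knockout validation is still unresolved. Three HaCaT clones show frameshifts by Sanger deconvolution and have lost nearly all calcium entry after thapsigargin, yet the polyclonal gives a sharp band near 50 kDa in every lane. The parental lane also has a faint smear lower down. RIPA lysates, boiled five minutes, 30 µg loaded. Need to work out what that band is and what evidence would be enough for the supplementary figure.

The sharp 50 kDa band is most likely an unrelated protein recognised by the polyclonal. It survives frameshifts in three clones that have lost calcium entry, and it looks wrong for Orai1, which is about 33 kDa unmodified and usually runs as a glycosylated smear around 35 to 50 kDa. The faint smear seen only in the parental lane is my better candidate.

The quickest test is PNGase F on parental and knockout lysates, alongside untreated samples. Real Orai1 should collapse to one or two tighter bands around 25 to 33 kDa, absent from the clones, while the 50 kDa band will probably stay put. Boiling can aggregate multipass membrane proteins, so I'll use fresh lysate and denature at 37 °C for 30 minutes, including in place of the PNGase kit's boiling step. I'll load about 50 µg on a 12% gel.

If the signal stays faint, I can enrich membranes or try a knockout-validated antibody, with a little Orai1 overexpression lysate as a positive control. I should also check the epitope and guide positions, because a frameshift before Met64 could spare the shorter Orai1β, although the functional loss argues against that.

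For the supplement, genotype plus function in three clones is a reasonable case, and rescue makes it convincing. I'll show the guide position, Sanger traces and allele calls, confirming there is no wild-type or in-frame allele. HaCaT is aneuploid, so ambiguous calls need amplicon sequencing. Next to that go thapsigargin and calcium add-back traces, quantified over three independent experiments, showing preserved store release with loss of entry. Restoring entry with Orai1 in one clone is enough, keeping expression low because excess Orai1 relative to STIM1 can suppress it.

If the blot cleans up, I'll include it uncropped with the 50 kDa band marked as nonspecific. Otherwise, sequencing, calcium and rescue can carry the figure.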